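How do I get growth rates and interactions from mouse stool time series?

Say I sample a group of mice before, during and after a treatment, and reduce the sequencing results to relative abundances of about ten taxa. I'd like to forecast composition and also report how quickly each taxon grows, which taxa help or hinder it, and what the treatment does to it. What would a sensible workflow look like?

For forecasting composition in small mouse gut communities, use a log-ratio Lotka-Volterra model. It predicts proportions better than the absolute model even when total load varies.

Interpreting its coefficients takes more care. When load varies a lot, treatment effects match an absolute fit best and interactions reasonably well, but growth rates may not match at all. That last point has only one antibiotic-treated mouse dataset behind it, so check your own system.

1. Most importantly, measure each sample's load, N. Compute s = N/mean(N) and its variance.
2. Fit log-ratios against a taxon that never disappears and has the least variable log proportion. Don't expect this choice to fix growth rates.
3. Recast treatment effects against the taxon that is calmest during treatment. You might recover the signs of large absolute effects and miss small ones. One network is slim support for this trick, so confirm signs with an absolute fit or separate experiments.
4. Leave out mice, vary the growth and interaction penalties, and shelve anything that flips sign or changes rank.
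5. Fit the absolute model to s times the proportions. Use ridge throughout, because elastic net can remove different coefficients from each model. Subtract the reference taxon's parameters, then calculate separate correlations between fits for growth, interactions and treatment. High values tell you only that the models are consistent.

Why should growth suffer, when load multiplies only the interaction term? The probable cause is that load swings violate the constant-load approximation. Proportions add to one, so the penalty determines how change gets allocated between growth and interactions. Too little data could also leave growth ill determined, and these steps are useful in both cases.

Treat var(s) near or over 1 as a ballpark sign to leave growth uninterpreted, and at every variance require stability and agreement. If you can't get loads, publish the stable interactions and treatment effects as relative to your reference, and make no claims about growth.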